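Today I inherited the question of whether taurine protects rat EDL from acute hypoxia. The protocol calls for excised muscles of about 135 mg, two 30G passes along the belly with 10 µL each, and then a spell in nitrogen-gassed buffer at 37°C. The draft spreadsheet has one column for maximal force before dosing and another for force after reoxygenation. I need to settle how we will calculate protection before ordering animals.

The usual calculation divides final force by force before dosing, but that would count needle injury as hypoxic injury. I should expect the two passes alone to take away about 30% of maximal force, despite the needle being so thin. The 20 µL of saline should add no noticeable loss.

I therefore need another column for a baseline taken after injection. Retention will be force after hypoxia divided by that baseline, and protection will mean better retention with taurine than with vehicle. I will also give N/cm², since a protected muscle could still finish weaker than one that was never injected.

Because the 30% estimate is thinly supported, my first job is a pilot with untreated, needle-only and vehicle muscles, all timed alike. I will keep the tracks identical in number, length and direction, and stimulate at 150 Hz, as low frequencies may miss the injury. I hope to see normal untreated force, with the other two groups similarly reduced. A much weaker vehicle group would send me back to the solution and volume.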